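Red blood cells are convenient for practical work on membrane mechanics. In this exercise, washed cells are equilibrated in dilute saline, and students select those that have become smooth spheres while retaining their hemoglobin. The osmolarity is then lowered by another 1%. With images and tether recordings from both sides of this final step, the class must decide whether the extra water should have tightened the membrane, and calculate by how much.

Water uptake can leave tension unchanged when a cell has spare surface to spend. A ruffled leukocyte, for example, may accommodate considerable swelling simply by flattening its folds. Findings differ among laboratories, so that behavior needs checking in any given cell type.

The red cells selected here are already smooth spheres. They used up the slack in their biconcave shape during equilibration, and mature red cells have no internal membrane stores to draw on. Further swelling must stretch the bilayer. The ordinary expectation of increased tension is therefore correct.

Proceed with the standard calculation. Convert each tether force F to apparent tension using T = F²/(8π²κ), where κ is bending rigidity. If κ stays constant, divide each cell's final force by its initial force and square the result to obtain the fold change. This apparent tension includes attachment to the membrane skeleton as well as bilayer tension. Exclude cells that lose hemoglobin during the step, because a bilayer tolerates only a few percent of stretch before it ruptures.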